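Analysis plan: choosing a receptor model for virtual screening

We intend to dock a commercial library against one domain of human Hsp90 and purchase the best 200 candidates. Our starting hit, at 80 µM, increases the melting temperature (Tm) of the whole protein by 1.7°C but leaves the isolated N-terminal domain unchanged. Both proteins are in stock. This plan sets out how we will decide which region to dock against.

Run a detergent control on both constructs and demonstrate saturable binding before choosing a docking region. Exposed hydrophobic surfaces bind many molecules weakly, so even a detergent can give a 1–2°C shift that vanishes on truncation. Following that pattern alone could spend our budget on a pocket the hit never occupies.

We will melt each construct in replicate with vehicle, 80 µM hit, 80 µM CHAPS, and a known ligand, keeping buffer and DMSO constant. Each shift is the treated Tm minus the vehicle Tm. Detergent effects differ between laboratories and can be positive or negative, so we will establish their sign and size here. Matching hit and CHAPS patterns will make the melts inconclusive about a site.

We will then collect surface plasmon resonance responses over twofold dilutions from 200 µM, if soluble, and fit R = Rmax × C/(Kd + C), where C is concentration. Docking proceeds only if binding plateaus, the constructs agree, and Rmax stays within the immobilized protein response multiplied by the hit-to-protein molecular weight ratio.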